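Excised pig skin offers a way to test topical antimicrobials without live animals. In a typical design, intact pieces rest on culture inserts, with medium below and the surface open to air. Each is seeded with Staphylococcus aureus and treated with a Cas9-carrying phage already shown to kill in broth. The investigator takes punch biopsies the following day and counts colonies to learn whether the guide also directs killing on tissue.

Medium beneath an explant does not ensure a wet surface. A droplet on exposed skin can evaporate in roughly a quarter of an hour, whereas Cas9 killing takes hours. Bacteria probably need to remain hydrated to express the injected genes, so even a large excess of adsorbed phage may achieve nothing measurable.

The phage should therefore be applied in a sterile hydrogel, free of antimicrobials and shown to harm neither phage nor host. The dose per piece is the multiplicity of infection multiplied by the colony-forming units (CFU) at treatment. Blend 10 µL of stock containing that dose with about 40 µL of gel, spread it across the seeded area, and leave it wet. Prepare matching non-targeting and phage-free gels. Specific killing is the non-targeting mean log₁₀ CFU minus the targeting mean.

This advice is extrapolated from limited work in mice, and incubator humidity will affect evaporation. Time how long spare explants remain moist, add gel if that falls short of the broth killing time, and run both phages in buffer to test the benefit.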